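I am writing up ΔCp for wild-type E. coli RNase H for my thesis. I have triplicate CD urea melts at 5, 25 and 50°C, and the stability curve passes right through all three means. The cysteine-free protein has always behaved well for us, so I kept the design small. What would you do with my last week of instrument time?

Each ΔG comes from imposing a two-state model on a melt, which returns a number even where that model fails. For wild-type RNase H, that number plateaus below 15°C, an effect requiring a cysteine your variant lacks. Your ΔCp could be about a quarter too low, and three temperatures fit perfectly regardless.

Add replicated melts at 15, 35 and 42°C, equilibrating the coolest overnight. Refit without 5°C, and report how far that point lies above the extrapolation. Then drop 15°C too, to confirm that ΔCp has stopped rising within uncertainty.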